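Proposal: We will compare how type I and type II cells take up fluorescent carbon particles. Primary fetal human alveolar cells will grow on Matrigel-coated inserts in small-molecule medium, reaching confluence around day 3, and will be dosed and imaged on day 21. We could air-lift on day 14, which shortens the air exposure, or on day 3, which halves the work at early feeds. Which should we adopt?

Review: The choice sets when the culture moves from conditions for growth to conditions for maturation. Where these differ, a population that builds up late can be left small by an early move, although the culture as a whole looks complete.

Here the late population is one of the two you want to compare. Type I-like cells close the sheet first, and HTII-280+ type II cells then accumulate on top, possibly using it as a niche. Lifting on day 3 would leave you fewer to image, and could lead you to underrate their share of the total uptake.

Adopt day 14, because type II cells accumulate better submerged, reaching roughly a tenth of the culture. Keep both chambers filled despite confluence, and feed every two to three days. Remove the apical medium on day 14 and dose on day 21. That week in air maintains the population while junctions and surfactant production mature. When scoring uptake, identify type II cells with HTII-280, since surfactant staining can greatly overcount them.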